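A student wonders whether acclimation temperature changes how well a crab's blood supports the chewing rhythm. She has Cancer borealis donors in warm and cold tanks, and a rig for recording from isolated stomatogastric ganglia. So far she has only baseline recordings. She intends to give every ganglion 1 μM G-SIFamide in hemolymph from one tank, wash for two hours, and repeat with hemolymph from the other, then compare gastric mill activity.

**1. What would her second application measure?**

It would mostly measure the aftereffect of the first. One exposure to this peptide in hemolymph largely prevents gastric mill activation for hours, despite washing. Pyloric acceleration persists, so the ganglion seems recovered. Alternating the order only dilutes any real difference. She should randomly assign each ganglion to one tank's hemolymph and count only its first exposure to that mixture.

**2. How should she run each preparation?**

She should match donors for feeding state, surround the desheathed ganglion with a 300–500 μL petroleum jelly well, and exchange the solution three times at each change. Static wells can warm by up to 3°C, so controls need identical handling.

After cutting descending inputs, she waits 30 minutes. She applies saline and then 1 μM peptide in saline for 15 minutes each, since that mild treatment causes no detectable desensitization. She then superfuses saline for 60–90 minutes. Next comes fresh, chilled hemolymph alone for 15 minutes, followed directly by 15 minutes in the same hemolymph with freshly added 1 μM peptide. Acclimation might affect carryover, which she can check by washing and repeating that last incubation, keeping the repeat out of the main analysis.

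**3. How should she score and compare the recordings?**

She should look for inferior cardiac (IC) bursts of at least one second, with pyloric interruptions and coordinated lateral gastric, anterior median, and dorsal gastric activity. Dorsal gastric timing varies too much to require strict alternation. After dropping the first minute, she labels four 200-second segments rhythmic, irregular, or nonrhythmic. Each ganglion contributes one rhythmic fraction and one count of long IC bursts to an unpaired comparison. Segments are not independent replicates, and a yes/no score could hide a difference if most ganglia respond.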